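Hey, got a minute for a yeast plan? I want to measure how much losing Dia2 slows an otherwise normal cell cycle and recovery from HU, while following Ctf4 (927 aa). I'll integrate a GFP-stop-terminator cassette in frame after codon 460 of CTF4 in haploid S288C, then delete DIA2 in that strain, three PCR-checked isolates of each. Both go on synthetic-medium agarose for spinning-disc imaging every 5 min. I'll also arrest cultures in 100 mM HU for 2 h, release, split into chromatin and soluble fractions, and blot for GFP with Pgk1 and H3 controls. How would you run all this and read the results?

I'd rebuild the tag first, because this strain won't give you an otherwise normal cell cycle. GFP plus a stop after codon 460 removes half of Ctf4, including the region that trimerises and binds GINS and polymerase α. Your haploid has no second copy, so expect ctf4-null-like cohesion defects and HU sensitivity. Deleting DIA2 would then measure a double mutant, possibly very sick or inviable, and GFP would track a fragment.

Put a linker and GFP after codon 927, and check growth and HU tolerance against untagged cells. Then delete DIA2 and compare budding intervals, recovery after release and chromatin GFP normalised to H3, using Pgk1 to check fractionation.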